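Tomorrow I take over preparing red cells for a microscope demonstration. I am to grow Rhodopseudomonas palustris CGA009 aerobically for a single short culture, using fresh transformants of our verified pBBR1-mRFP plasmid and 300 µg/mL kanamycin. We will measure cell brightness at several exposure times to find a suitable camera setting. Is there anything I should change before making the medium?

I'll think about the antibiotic first, since kanamycin can be a poor choice in this strain. With lacZ on pBBR1, or mRFP on RSF1010, aerobic cultures grow while averaging less than one plasmid per chromosome. For either of those, I would use a gentamicin marker.

What I have, though, is verified pBBR1-mRFP, in a brief aerobic culture. For this plasmid, kanamycin and gentamicin give matching copy numbers, signal and fractions of nonfluorescent cells. Rebuilding it would cost time and give me no brighter sample. I am also using the reporter for its own sake, so I am not asking it to predict the behavior of some other construct.

I should expect roughly a fifth of the cells to be dark with either drug, and I won't take those as a sign of bad medium. I'll bring wild-type cells to establish background and choose an exposure that shows the red cells without saturating the camera. The medium gets kanamycin at 300 µg/mL, as planned.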